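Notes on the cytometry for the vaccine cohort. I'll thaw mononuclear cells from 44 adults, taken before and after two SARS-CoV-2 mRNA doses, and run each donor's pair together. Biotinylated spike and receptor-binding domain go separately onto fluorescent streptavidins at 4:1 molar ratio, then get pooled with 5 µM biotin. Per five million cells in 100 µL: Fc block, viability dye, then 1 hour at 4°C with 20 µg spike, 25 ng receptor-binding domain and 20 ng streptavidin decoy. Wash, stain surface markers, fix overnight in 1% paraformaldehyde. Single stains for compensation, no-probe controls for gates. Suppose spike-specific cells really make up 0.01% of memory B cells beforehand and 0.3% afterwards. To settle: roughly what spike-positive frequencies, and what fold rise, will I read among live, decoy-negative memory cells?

A misleading result with clean controls would most plausibly arise during probe incubation, since no-probe tubes cannot reveal background caused by the probe. Vaccination itself is unlikely to make memory cells generally sticky, but the probe dose could.

Twenty micrograms in 100 µL is 200 µg/mL, roughly 0.4 µM trimer and about a hundred times a usual staining dose. At that concentration, multivalent spike can label weakly cross-reactive and nonspecifically binding cells. The decoy cannot identify cells binding spike itself, and it is present at a small fraction of the spike-bound streptavidin. Excess spike will also compete with the receptor-binding-domain probe, undermining that cross-check.

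Background of just 0.01% would halve the true 30-fold rise, and much more is likely here. As rough illustrations, 0.1% background gives 0.11% before and 0.4% after, or 3.6-fold, while 1% gives 1.01% and 1.3%, or 1.3-fold.

The likeliest reading is therefore tenths of a percent or more at both visits, with a rise of only about one- to fourfold. Exact values require a test. Before thawing the cohort, check whether 200 ng was intended, titrate around that amount on pre- and post-vaccination cells, match the decoy, and require binding to spike in two colours.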